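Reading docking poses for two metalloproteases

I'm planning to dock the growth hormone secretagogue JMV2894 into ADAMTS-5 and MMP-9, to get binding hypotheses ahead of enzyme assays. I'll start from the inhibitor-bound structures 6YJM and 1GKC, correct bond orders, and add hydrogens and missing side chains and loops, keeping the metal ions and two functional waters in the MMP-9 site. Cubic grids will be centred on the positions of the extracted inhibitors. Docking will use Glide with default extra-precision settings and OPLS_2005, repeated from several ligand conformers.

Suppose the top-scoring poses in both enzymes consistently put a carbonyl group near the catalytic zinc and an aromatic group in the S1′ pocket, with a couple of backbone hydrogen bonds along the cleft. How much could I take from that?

I'd first ask what Glide XP was built around: mostly drug-sized ligands in preformed pockets, with interactions that fixed charges describe adequately. It relies on a suitable receptor shape and manageable ligand flexibility. Inhibitor-bound structures provide open clefts and S1′ pockets here. JMV2894 is rather large and flexible, but convergence from several conformers makes a sampling accident less likely.

Zinc fits those assumptions less well, since its coordination involves polarization and charge transfer. Could that, or the preparation, misplace the whole ligand? The metals and functional waters are retained, Glide includes metal interaction terms, and the proposed arrangement matches how these enzymes recognize peptides. I'd expect errors in coordination distance and score more readily than an impossible binding mode. Redocking the extracted inhibitors would be a cheap check.

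I also wonder how distinctive the result is. With grids centred on these sites, many aromatic peptidomimetics could adopt similar poses, so agreement between two related clefts adds only modest evidence. A neutral carbonyl is also a much weaker zinc ligand than a hydroxamate. That would undermine a potency claim, but it doesn't prevent using the poses to plan assays.

I'd take this as a plausible, testable binding hypothesis: JMV2894 can fit both active sites, with a carbonyl towards zinc, an aromatic group in S1′ and backbone contacts along the cleft. That serves your stated purpose and justifies testing both enzymes. Whether it actually inhibits, how strongly and with what selectivity will come from the assays.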